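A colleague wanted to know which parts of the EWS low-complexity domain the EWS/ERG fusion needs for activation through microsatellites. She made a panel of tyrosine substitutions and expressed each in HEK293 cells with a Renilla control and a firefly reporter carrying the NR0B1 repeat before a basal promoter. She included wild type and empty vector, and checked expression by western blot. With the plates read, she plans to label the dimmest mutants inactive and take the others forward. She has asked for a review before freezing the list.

The list is premature, because her reporter asks only whether the repeat alone is enough. An EWS-domain mutant can look nearly dead there yet match wild type when the same repeat sits in its native promoter, while activating only some endogenous targets. A healthy wild-type control will not reveal this, and changing the repeat length is no dependable remedy. She should test the whole panel, especially the dim mutants, as follows.

1. Clone about 1.6 kb of the native NR0B1 promoter, including the microsatellite and transcription start site, into a promoterless firefly vector.
2. Keep the isolated reporter, making sure that both carry the same repeat allele.
3. Make a repeat-free version of each.
4. Run every mutant on both designs beside wild type, empty vector and an EWS-domain deletion, at comparable protein levels.
5. For each reporter, calculate F as firefly/Renilla divided by that ratio with empty expression vector. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Set the inactive range from replicate variation in the deletion control, and never average the reporters.
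6. Call mutants active if they work on both, context-dependent if they work on one, and inactive in these assays if they fail on both. Credit the microsatellite only if removing it reduces induction.
7. Deplete the endogenous fusion in a matching sarcoma line and rescue with representatives of each class, including negatives. Use RNA sequencing to compare the fraction of targets rescued, and the size and direction of changes, with wild-type rescue, which is itself incomplete. Test transformation separately.

The last step matters because the native promoter can flatter a weakened mutant. Neighboring factors may compensate for the domain, but that is unproven. The evidence is confined to one EWS/FLI mutant at one promoter, so her paired reporters will be the test of whether EWS/ERG behaves similarly.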